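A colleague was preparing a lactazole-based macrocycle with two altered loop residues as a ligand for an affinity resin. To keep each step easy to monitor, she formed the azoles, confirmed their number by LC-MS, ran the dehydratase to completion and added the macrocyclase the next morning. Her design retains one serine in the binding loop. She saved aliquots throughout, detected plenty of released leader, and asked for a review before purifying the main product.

Released leader appears whenever the ring closes, including on peptides with the wrong number of dehydrations. Her dehydratase worked without any competing cyclization, and prior azole formation does not make serines inert. The loop serine has therefore probably become dehydroalanine, leaving the ligand 18 Da light, as happens with lactazole itself.

She should first measure the saved linear intermediate, allowing losses of 20.026 Da per azole and 18.011 Da for every free serine, and considering threonines. Subtracting the leader amide and one more water gives the macrocycle mass. She should then extract the designed 2+ ion and its neighbors at ±9.005, with 0.1 m/z windows, and examine the loop by MS/MS.

To preserve the serine, I recommend starting all enzymes together. Adding dehydratase and macrocyclase jointly after the azoles risks the opposite error, a product 18 Da heavy. The kinetic explanation is inferred, and some simplified precursors do mature well in two stages, so she should try all three schedules on a small scale before committing material to the resin.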